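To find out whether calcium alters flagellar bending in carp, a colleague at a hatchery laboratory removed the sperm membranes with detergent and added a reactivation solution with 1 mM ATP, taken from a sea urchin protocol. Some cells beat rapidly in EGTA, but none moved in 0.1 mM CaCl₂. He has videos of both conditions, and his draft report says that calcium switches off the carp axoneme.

The conclusion is premature because he tried only one ATP concentration. In demembranated zebrafish sperm, raising ATP gives faster beating in fewer cells, and the loss is steepest in calcium. At pCa 4, 150–200 µM can stop sperm that would beat at 50 µM. Movement in EGTA therefore does not show that a recipe is suitable.

The zebrafish evidence is narrow, and many species reactivate well at millimolar ATP, so carp need their own titration. He should hold ADP at 50 µM, which makes frequency less variable, and test 50, 100, 150 and 200 µM ATP alongside his original 1 mM, each in EGTA and in calcium. He should record how many cells beat separately from how fast they beat.

If lowering ATP restores movement, calcium alone did not cause the arrest. He should then adopt whichever level gives the most steadily beating cells in calcium and use it in both groups. To compare bending, he can pool tangent angles from five or more frames covering a cycle, regress them on arc length, and use the slope's magnitude as asymmetry.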